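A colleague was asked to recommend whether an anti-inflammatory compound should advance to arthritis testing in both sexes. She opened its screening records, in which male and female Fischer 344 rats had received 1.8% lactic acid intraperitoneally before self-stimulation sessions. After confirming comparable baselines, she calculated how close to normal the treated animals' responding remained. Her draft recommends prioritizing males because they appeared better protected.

The recommendation is premature, because the males probably faced a milder challenge. They can require roughly 5.4% acid to match the loss of maximal rate that 1.8% causes in females. Laboratories do not all find this, so test it locally. Increase concentration separately by sex until partial losses match, then reassess the compound, verifying recovery to original baseline between sessions. Do not simply move everyone to 5.4%. On limited evidence, one such injection can virtually eliminate female responding, with recovery still incomplete after two weeks. Decide about advancement from the matched challenges.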